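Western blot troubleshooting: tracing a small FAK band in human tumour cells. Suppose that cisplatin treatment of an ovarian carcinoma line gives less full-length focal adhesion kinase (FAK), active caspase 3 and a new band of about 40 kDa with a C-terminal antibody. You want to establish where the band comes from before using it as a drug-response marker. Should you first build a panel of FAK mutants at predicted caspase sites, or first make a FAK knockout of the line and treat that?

Make the knockout first. A mutant panel assumes that the band is cut from FAK, which reciprocal bands do not establish even when caspases are active.

In etoposide-treated mouse embryonic fibroblasts, the band in this pattern is FRNK, a protein that matches FAK's C-terminus and is newly made from its own transcript. No mutation of a caspase site would explain it. Only about a third of cell lines induce FRNK under genotoxic stress, and caspases do cut FAK in other settings, so in your human line this is a risk to check.

1. Disrupt FAK upstream of the internal transcription unit, leaving that unit intact, as the exon 15 knockout does in mouse cells. This choice matters most. Disrupting the shared C-terminal region would remove both proteins and make FRNK look like a fragment.
2. Verify that FAK is absent. Treat knockout and parental cells side by side, keep untreated controls, and blot with the C-terminal antibody. A band that appears in the knockout cannot be a FAK fragment, although it still needs identifying.
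3. Treat parental cells with cisplatin, with and without QVD-OPh, and confirm the caspase block. Blot them and run RT-PCR for the noncoding exon unique to FRNK, using primers designed for the human transcript.
4. Read the blot and RT-PCR together. A persisting band with induced transcript points to FRNK, and a lost band without transcript points to caspase cleavage. A partly reduced band with transcript suggests both. Persistence without transcript suggests another source, such as a different protease.
5. If FRNK is indicated, delete its specific noncoding region. A band consisting only of FRNK should vanish, while FAK levels match those of identically treated parental cells.

Build the mutant panel only if the band depends on FAK. If it appears without FAK, pursue its own transcript.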